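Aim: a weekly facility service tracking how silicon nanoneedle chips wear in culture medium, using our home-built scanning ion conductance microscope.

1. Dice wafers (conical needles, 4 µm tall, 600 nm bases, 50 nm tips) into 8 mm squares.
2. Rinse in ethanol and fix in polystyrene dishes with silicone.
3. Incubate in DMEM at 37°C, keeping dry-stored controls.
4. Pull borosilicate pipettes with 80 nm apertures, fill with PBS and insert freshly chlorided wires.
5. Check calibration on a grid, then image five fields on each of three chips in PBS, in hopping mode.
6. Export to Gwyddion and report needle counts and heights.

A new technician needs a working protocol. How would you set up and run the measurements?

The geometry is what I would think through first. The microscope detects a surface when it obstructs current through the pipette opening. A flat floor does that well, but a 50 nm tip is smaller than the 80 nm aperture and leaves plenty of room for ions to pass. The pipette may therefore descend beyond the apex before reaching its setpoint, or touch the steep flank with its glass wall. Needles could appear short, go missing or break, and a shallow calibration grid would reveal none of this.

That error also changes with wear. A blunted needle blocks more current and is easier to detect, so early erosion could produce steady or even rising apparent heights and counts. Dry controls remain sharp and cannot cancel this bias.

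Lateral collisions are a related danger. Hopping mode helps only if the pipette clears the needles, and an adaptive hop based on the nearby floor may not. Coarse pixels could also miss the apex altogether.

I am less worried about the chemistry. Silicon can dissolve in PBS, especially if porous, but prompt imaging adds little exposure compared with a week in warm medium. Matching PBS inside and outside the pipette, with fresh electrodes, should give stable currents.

Can any scan setting make these needles block enough current? Their radius narrows by 275 nm over 4 µm, so the walls are only about four degrees from vertical. A descending pipette runs almost parallel to them and may reach the floor before triggering. Finer pixels and larger hops do not change that, so even a fresh chip could look bare. The opening needs to face the flanks.

I would keep the preparation but tilt the pipette and its hopping axis to roughly 33° above the substrate, with hops of at least 8 µm to clear the needles along that slant. The technician should rotate the data into substrate coordinates before counting or measuring, since raw needles will resemble steps. Before launching the service, I would confirm on a dry-stored chip that these angled scans recover the spacing and height seen by electron microscopy, without breaking needles.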